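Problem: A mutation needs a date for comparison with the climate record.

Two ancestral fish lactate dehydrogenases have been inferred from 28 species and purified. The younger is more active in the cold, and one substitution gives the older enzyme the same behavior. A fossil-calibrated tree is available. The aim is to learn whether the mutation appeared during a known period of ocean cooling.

The usual approach is to read off the ages at both ends of the branch, which assumes that the mutation belongs there. If a few sampled lineages each acquired it later, reconstruction may fuse those events into one that is much too old. Better fossil calibrations cannot repair that, and the assay contains no information about dates.

Remedy: Establish the branch before dating it.

1. Expand the alignment to all usable homologs, including transcriptomes and close outgroups. Early-diverging fishes within each descendant group matter most.
2. Recompute the tree and both ancestors.
3. Inspect the site's posterior probabilities and count its gains. Separate young clades with the residue, whose earlier-diverging relatives lack it, point to convergence.
4. Repeat with subsets of increasing size to check that the assignment stops moving.
5. Assay the branch's revised candidates in the new older enzyme.

If one origin is well supported, date that branch. If there are several, compare each with the climate record separately. Cold activity could still be ancient, with a different substitution responsible for its first appearance.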